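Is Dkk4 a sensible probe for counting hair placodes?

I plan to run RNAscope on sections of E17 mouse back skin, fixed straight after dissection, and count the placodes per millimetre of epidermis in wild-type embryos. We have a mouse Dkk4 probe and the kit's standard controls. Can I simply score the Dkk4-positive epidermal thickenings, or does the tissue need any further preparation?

Best answer: Yes, score them as you propose. Placodes in E17 mouse back skin stain abundantly for Dkk4 without culture or stimulation.

The time to worry about this marker is when you carry it over to human fetal skin. Uncultured human placodes give essentially no DKK4 signal by RNAscope, even though RT-PCR picks up the transcript. That work calls for EDAR to locate the placodes and explants treated with WNT3A plus RSPO2 to validate the probe. Your sections and your probe are both mouse, so you have no need for those extra steps.

Run the kit's positive and negative control probes alongside Dkk4. Count the stained epidermal thickenings, divide by the length of epidermis examined, and space your sections so that you don't count one placode twice. If obvious placodes come out blank, treat that as a technical fault and check fixation, pretreatment and reagents in the ordinary way. Go ahead with Dkk4 as your marker.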